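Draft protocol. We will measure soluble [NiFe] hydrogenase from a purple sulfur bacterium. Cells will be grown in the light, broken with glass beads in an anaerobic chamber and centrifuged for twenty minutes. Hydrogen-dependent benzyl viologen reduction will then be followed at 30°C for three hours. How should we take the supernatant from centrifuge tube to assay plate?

Comments. Spinning removes debris but leaves everything dissolved. When such a mixture enters a sensitive reaction, its other ingredients can lower the response. Stained tissue yields fewer peptides if its proteins are chemically treated before washing, probably because leftover eosin dye interferes.

Here the unwanted passengers could be small inhibitors or residual oxygen, making a good enzyme look feeble and short-lived. Cyanobacterial extracts can stall within about half an hour even when handled anoxically, whereas desalting plus a thiol roughly doubles their peak rate and prolongs activity. For your bacterium this is only a suspicion, so build in a test.

1. Equilibrate a 5 mL desalting column with 25 mL of anoxic buffer.
2. Load 0.5 mL of supernatant and elute in about 2.5 mL.
3. Add fresh reduced glutathione to 2.5 mM in half of the eluate.
4. Assay both halves beside untreated supernatant at equal protein, and adopt the treatment if it raises or sustains the rate.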